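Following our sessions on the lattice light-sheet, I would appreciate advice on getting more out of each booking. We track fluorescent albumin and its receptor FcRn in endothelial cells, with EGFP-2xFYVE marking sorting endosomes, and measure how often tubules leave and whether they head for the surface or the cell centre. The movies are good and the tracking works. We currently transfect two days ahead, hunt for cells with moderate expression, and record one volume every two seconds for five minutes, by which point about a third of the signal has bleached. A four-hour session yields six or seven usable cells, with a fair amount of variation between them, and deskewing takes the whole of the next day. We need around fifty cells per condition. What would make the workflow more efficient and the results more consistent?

The biggest gain should come from replacing transient transfection with a stable, low-expressing population, which cuts both hunting and variation. Check the marker first, though. By sequestering PI3P, 2xFYVE can disperse the central Rab11a compartment in fibroblasts, even at lower expression and with normal transferrin release. That could bias your tubule directions, but it needs testing for endothelial FcRn.

1. Compare Rab11a clustering, albumin location and recycling, and endosome size with untransfected neighbours across probe brightnesses. If no usable level matches, try dim EGFP-Rab5, checked the same way.
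2. Transduce with lentivirus at low multiplicity, sort a narrow, dim band and recheck it, using early passages for primary cells. If sorting is impractical, use a fixed, validated brightness window.
3. Mark positions in a quick survey and queue the acquisitions. Standardise confluence and time after albumin addition, staggering coverslips if you use a pulse.
4. Truncate existing movies to three minutes and see whether the estimates hold. If so, record shorter movies of more cells. Keep the two-second interval, since tubules are brief.
5. Your bleaching is tolerable, but trim empty planes and try imaging the marker less often if tracking allows. If FcRn fades fastest, consider HaloTag with a Janelia Fluor dye.
6. Crop and batch-deskew on a GPU or cluster as files arrive, using PetaKit5D or napari-lattice. Alternatively, transform only the track coordinates if your detection works on raw data.

Fifteen cells per session is a reasonable target, giving fifty in about four sessions' worth of time per condition. Interleave conditions within each booking, use at least three independent preparations, and treat those as your replicates.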